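In cultured Theileria-transformed leukocytes, a compound can reduce parasite load about as much as buparvaquone does while the host cells keep growing normally for days. Buparvaquone, the reference drug, arrests or kills infected cells as it reduces their parasites, which makes host survival look like a convenient proxy for parasite survival. But a screen that relies on host numbers discards active compounds that spare the host.

**What should I measure?**

Count both parasite nuclei and host cells for every compound, and call hits on the reduction in parasite nuclei per cell. Do not use viability to choose which compounds get imaged.

Test compounds at 10 µM for 48 hours, alongside vehicle and 50 ng/mL buparvaquone. Stain DNA with DAPI and parasite nuclei with anti-H3K18me1, and image 30 fields per condition. This takes staining and imaging time, and does not show whether the remaining parasites are alive.

**What about compounds I already rejected on viability?**

Retest them as above, scoring parasite nuclei in at least 50 cells per condition, in three experiments. If parasite counts fall with both stains while host numbers match vehicle, keep the compound. If host numbers also fall, test toxicity in uninfected cells. If parasite counts match vehicle while buparvaquone lowers them, report no reduction for that compound at that dose and time. If buparvaquone also fails, the test is inconclusive and needs repeating.

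**Why do the host cells keep growing?**

One untested explanation is that the remaining parasites are enough to sustain them. Alternatively, treatment may change the host so that it no longer needs the parasite for ordinary growth. You need to count parasites either way.

**How widely does this hold?**

Reduced load with normal host growth is established for the compound MC2646 at 1 µM in macrophage and B-cell lines infected with T. annulata. Closely related compounds behave similarly in macrophages over two days. In T. parva, only MC2646's parasite reduction is established. Normal growth does not extend to soft agar, where MC2646 blocks colony formation. None of this establishes cure or efficacy in animals, or makes viability a safe proxy for other chemical families.

**When is a host readout the right choice?**

Use viability to test toxicity in uninfected cells. Use growth curves to ask whether infected cells stop multiplying in liquid culture, or to check a buparvaquone stock in a known sensitive line. Before calling a compound inactive against Theileria, measure the parasite directly.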